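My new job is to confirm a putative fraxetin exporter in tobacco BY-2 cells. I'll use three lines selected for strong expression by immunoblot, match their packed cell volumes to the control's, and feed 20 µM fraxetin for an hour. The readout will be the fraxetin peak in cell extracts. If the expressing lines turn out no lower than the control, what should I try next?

Most people would blame poor expression, but these lines are chosen for having plenty of the protein.

What bothers me more is that I'd be looking for the substance exactly as I added it, after handing it to something chemically active. A narrow measurement can't distinguish transformed from absent. It's how an uncut peptide comes to look digested in a mass spectrometry assay: oxidation moves it off the monitored mass.

My cells would be hiding fraxetin as glycosides, probably over half the dose in the controls. Export can show up as a collapse of that big pool while free fraxetin actually climbs, though the climb lacks a proven explanation. I could write off an active exporter, or call it an importer.

Before making any new lines, then, I'd measure parent plus conjugates in cells and medium, which means freezing the filtrates from the very first run. I'll search fed and unfed controls by LC-MS for gains of 162.053 Da, allow for isomers, and calibrate with fraxin. After checking recovery, I'll compare the fraction of total moles left in the cells. Export should lower it and leave more in the medium.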